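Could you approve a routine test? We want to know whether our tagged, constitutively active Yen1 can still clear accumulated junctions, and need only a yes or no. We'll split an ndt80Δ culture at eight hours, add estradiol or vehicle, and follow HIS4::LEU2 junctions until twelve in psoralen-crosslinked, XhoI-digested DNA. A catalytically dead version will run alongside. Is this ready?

You're comparing against a control in which substrate keeps arriving, and that can mislead if the treatment diverts material from a background process. These arrested cells continue to make breaks, and Yen1 probably cuts young intermediates that would have become noncrossovers. Subtracting the vehicle culture can therefore make it look crossover-specific.

That may well happen in your flasks, but it distorts the accounting of products, and you're asking only whether junctions disappear. Fresh breaks can't remove the junctions already present. If those vanish with the tagged enzyme, and persist with vehicle and with the dead version, you have your yes. Run it as written.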